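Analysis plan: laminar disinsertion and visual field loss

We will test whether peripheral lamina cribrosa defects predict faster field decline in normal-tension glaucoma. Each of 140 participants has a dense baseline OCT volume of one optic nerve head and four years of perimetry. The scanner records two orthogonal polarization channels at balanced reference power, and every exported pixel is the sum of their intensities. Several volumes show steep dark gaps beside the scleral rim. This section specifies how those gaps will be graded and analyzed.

A marginal gap can be a birefringence artifact when OCT detects a single polarization component, because scleral collagen can shift returning light into the undetected state. Our exports already represent |E1|² + |E2|² and are polarization-independent. That mechanism does not explain gaps in these images, so standard grading will be used.

1. We will exclude volumes in which motion or weak signal prevents identification of the anterior laminar surface. Sectors where the insertion cannot be seen will be recorded as ungradable.

2. Two graders, masked to perimetry, will independently review every volume. A candidate defect must interrupt the lamina on at least two adjacent B-scans, which reduces false calls from noise.

3. Graders will trace the tissue above each candidate and consult the vessel pattern. Darkness that descends from a vessel or another overlying structure will be classed as shadow.

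4. Each remaining candidate will be confirmed en face at the corresponding depth. Graders will record its clock hour and classify it as a peripheral disinsertion or a central hole.

5. A third reader will settle disagreements. We will report agreement between the original graders before adjudication.

6. A linear mixed model will relate visual field mean deviation to time, baseline disinsertion and their interaction, with random intercepts and slopes for participants. We will adjust for age and intraocular pressure, including their effects on slope. The disinsertion-by-time coefficient and its 95% confidence interval will be the primary result.

Gaps that meet these criteria will be reported as focal laminar defects. The methods section will identify the scanner and explain how its channels are combined, and the limitations will address ungradable sectors. The existing volumes are sufficient for this analysis, and participants will not be recalled for further imaging.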